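Dear colleague,

On ice, the small macrophages from a mouse's abdomen stain weakly for the fat transporter CD36. Warm them, and they take up more fatty acid than their larger, brighter neighbours. Possibly they store transporter internally, where a surface stain cannot reach it.

Something comparable troubles people testing drugs that stimulate autophagy, the cell's recycling system. They look for more of the marker LC3, but where recycling is already vigorous, the drug can clear it faster than it forms. The mechanisms differ, yet in each case a still picture misrepresents something in motion. That brings me to your plan.

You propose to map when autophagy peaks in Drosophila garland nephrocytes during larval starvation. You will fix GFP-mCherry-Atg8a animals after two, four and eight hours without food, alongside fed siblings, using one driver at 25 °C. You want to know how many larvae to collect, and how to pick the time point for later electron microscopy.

Both decisions depend on turning a quantity of marker into a rate, which is risky when its removal may change. Your reporter is closest to LC3, since the process under study destroys it. Nephrocytes probably do this so swiftly that greater activity can leave them darker. Choose the brightest time point and you might send the least active sample for sectioning.

Base the analysis on whole-cell GFP, because large puncta may never appear and mCherry can be irregular. Start with five to ten larvae per group, treating each as one replicate, and divide their background-subtracted means by the mean of time-matched fed controls. Findings are mixed across labs, so run a pilot in which Tor RNAi should reduce GFP and Atg5 RNAi should increase it. Starvation can also slow protein synthesis, so follow plain GFP under the same driver. If that holds steady and the controls behave, read lower reporter GFP as more autophagy, and section both the dimmest time point and the one with the steepest preceding fall, since the level can lag behind activity.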